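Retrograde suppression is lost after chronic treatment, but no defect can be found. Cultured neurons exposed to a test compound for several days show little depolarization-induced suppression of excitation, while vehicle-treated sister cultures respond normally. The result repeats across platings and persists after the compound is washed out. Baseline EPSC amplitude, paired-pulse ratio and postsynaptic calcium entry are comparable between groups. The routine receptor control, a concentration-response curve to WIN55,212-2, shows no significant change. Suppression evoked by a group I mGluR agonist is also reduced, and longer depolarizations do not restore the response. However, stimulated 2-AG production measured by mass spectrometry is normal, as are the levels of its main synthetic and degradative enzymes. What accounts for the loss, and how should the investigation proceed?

The likeliest explanation is reduced presynaptic CB1 function that the WIN control missed. A high-efficacy agonist probably needs only a fraction of the receptors, so its curve can stay normal while 2-AG and partial agonists lose effect. This does not hold in every preparation and needs a direct check. The reduced mGluR response and the failure of longer depolarizations both fit a defect in a shared step after synthesis.

Alternatively, 2-AG may not reach the receptors, since mass spectrometry measures it regardless of location. Delivery could fail because export is impaired or because DGLα has moved away from synapses. The next possibility is increased local degradation, since enzyme abundance does not establish activity.

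The quickest discriminating experiment is to apply 2-AG itself to treated and vehicle sister cultures. Run a bath curve from about 0.1 to 10 µM, and another for the partial agonist THC (0.01 to 1 µM), comparing EC50 and maximum. Stimulate at 0.1 Hz, because faster rates weaken partial agonists. Then give 1 to 3 second 2-AG puffs at a concentration that mimics DSE in controls. Use freshly diluted 2-AG, and analyze by plating.

If applied 2-AG is weak, pretreat both groups with JZL184 (1 µM, 30 minutes) and retest a submaximal concentration. Closing the gap implicates MAGL and warrants an activity assay, whereas merely prolonging DSE is expected in any culture. A persistent deficit, especially with weak THC responses, points to CB1 signaling, or to its speed if only puffs fail. Reduced function need not mean fewer receptors, so check surface CB1 at excitatory boutons. Use baclofen puffs and the partial A1 agonist capadenoson (30 nM) to test the shared downstream pathway.

If all responses are normal, pursue delivery. Express GRAB-eCB2.0 in axons and image boutons contacting the depolarized cell, using applied 2-AG for calibration and the DAGL inhibitor DO34 to confirm specificity. A reduced signal would support a delivery defect. Displaced DGLα staining relative to Homer would then suggest synthesis in the wrong place, while normal positioning would favor impaired export. Without imaging, compare 2-AG in cells and in medium containing fatty acid-free BSA, although this is a coarser test.

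Include an acute exposure and a recovery series over several days as well. A lipophilic compound can remain in membranes after washout, so persistence alone does not establish a lasting adaptation.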